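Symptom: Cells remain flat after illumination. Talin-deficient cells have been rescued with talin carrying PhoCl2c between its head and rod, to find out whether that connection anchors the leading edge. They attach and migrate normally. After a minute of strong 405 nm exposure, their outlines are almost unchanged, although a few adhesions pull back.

The connection may still be intact, since load does not ensure prompt PhoCl2c release. The scattered retraction could be photodamage. Rebuild talin as two chains, head–mCherry–AsLOV2 and Zdk2–YPet–rod, which hold together under load for minutes in the dark. Use AsLOV2 V416L, whose slow rebinding makes disruption most reliable. Confirm rescue, then deliver repeated 458 nm pulses at about 3 mW/cm² with four scan iterations. Watch at 514 and 561 nm, avoiding 488 nm, for the colors to part. An identically lit, light-insensitive AsLOV2 control should stay unchanged.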